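Dear Student,

A hasty reader of cytometer data would say that Candida yeast lacking the enzyme Cht3 are fewer and much brighter than normal. In rich broth, though, these cells fail to separate, and the machine records each cluster once. Whatever travels as one object is liable to be counted as one, with all its contents added together. That brings me to your proposal.

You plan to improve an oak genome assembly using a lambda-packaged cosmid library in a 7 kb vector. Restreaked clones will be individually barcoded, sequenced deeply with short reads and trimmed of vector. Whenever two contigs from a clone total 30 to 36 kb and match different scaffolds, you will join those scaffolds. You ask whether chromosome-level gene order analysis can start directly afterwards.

Each join assumes that things recovered together began as one piece. Where pieces can become attached along the way, that assumption exaggerates what belongs together. Your cosmid is the yeast cluster, and its inserts are the cells. You could fuse different chromosomes and later report a rearrangement. The yeast come apart on a suitable agar, but ligated fragments must be distinguished by their sequence.

Metagenomic fosmids can carry two independent inserts between two full backbones, which short reads collapse and trimming conceals. I suspect your cosmids can too, though I cannot say how often. Your length filter would miss them, since 36 kb plus two backbones is a packageable 50 kb.

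Schedule structural checks before the analysis. In untrimmed reads, double constructs should show four contig ends adjoining vector. Resolve scaffold-joining clones with long reads, keeping vector in the assembly, and accept only joins with no backbone between the contigs.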